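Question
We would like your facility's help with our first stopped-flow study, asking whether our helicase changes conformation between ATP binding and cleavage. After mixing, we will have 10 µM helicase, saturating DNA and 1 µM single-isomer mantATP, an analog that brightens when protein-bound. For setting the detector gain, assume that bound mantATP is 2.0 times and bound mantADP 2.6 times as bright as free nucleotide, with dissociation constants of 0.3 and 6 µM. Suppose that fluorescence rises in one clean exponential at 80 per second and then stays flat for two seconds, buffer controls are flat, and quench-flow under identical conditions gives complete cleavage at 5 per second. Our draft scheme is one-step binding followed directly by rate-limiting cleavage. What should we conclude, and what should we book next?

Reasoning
Your draft scheme fits at first sight, with binding at 80 per second and cleavage at 5. However, bound mantADP is brighter than bound mantATP, so why does cleavage produce no second rise? The record is long enough, covering ten cleavage lifetimes, and quench-flow rules out inactive enzyme. Bleaching that offsets a rise is unlikely given the flat controls.

That leaves occupancy to check. With 10 µM helicase and 1 µM nucleotide, about 97% of mantATP is bound, giving a signal 1.97 times that of free nucleotide. Only about 61% of mantADP is bound, giving 0.39 plus 0.61 times 2.6, or 1.98. Provided the product equilibrates quickly, its extra brightness is almost exactly cancelled by its dissociation. The plateau is therefore flat while both cleavage and substantial release occur, so it cannot show that nothing happens after binding.

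Could a conformational change hide there too? Suppose the helicase closes at about 5 per second, followed by fast cleavage and product equilibration. The closed state would barely accumulate, and both instruments would show what you describe. A fast change could also be hidden, since 80 per second at one concentration could reflect either association or an isomerization after rapid binding. More averaging at 10 µM would not separate these schemes.

Changing the helicase concentration would both break the cancellation and test the fast phase. Your numbers predict a slow fall from about 1.93 towards 1.69 at 5 µM, and a slow rise from about 1.99 towards 2.39 at 40 µM. I am fairly confident of that reversal, but your scheme predicts it too, so the new phase would not itself demonstrate a conformational change.

Treat the scheme as compatible but unproven, and book a stopped-flow series from 5 to about 60 µM helicase, keeping 1 µM mantATP and saturating DNA. A fast rate that levels off would support a rearrangement before cleavage. A linear dependence would support one-step binding over that range, while leaving a silent or rate-limiting rearrangement open.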